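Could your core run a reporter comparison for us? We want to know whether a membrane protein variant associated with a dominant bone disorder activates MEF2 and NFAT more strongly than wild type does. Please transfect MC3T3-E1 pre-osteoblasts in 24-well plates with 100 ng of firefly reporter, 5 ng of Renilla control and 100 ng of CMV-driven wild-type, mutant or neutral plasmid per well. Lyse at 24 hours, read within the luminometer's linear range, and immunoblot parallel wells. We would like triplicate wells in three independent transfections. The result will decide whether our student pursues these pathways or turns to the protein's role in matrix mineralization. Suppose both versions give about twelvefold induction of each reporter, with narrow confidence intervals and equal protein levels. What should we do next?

Twelvefold induction would show that both proteins can activate these reporters when overexpressed. Equal immunoblot signals would make it unlikely that a more active mutant was concealed by poorer expression, and narrow intervals across independent transfections would exclude a large difference hidden by noise. Reading within the linear range rules out a ceiling in the luminometer.

It does not rule out a ceiling in the cells. A CMV promoter on 100 ng of plasmid can drive a membrane protein far above its natural abundance in each transfected cell, while calcineurin, NFAT and MEF2 remain at endogenous levels. Once a downstream step is fully engaged, additional activity at the membrane produces no additional light. Agreement between the two reporters offers little reassurance, because both respond to calcium signaling and could share that step.

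How large a difference could this conceal? Suppose, for illustration, that wild type gives a half-maximal response at 5 ng and the mutant at 1 ng. On a simple saturating curve, 100 ng would give 95% and 99% of the maximum. A fivefold difference in potency would appear as nearly identical induction, and very reproducibly. At 1 ng, the same proteins would give about 17% and 50%. A patient expresses the variant from a single allele, so the lower part of the curve may well be the relevant one.

The proteins could truly be equivalent, and nothing here establishes that twelvefold is the plateau. A single dose simply cannot distinguish those explanations. Redirecting the student would risk discarding the disease mechanism to save a few plates.

The next step should be a titration of both constructs at 0, 1, 3, 10, 30 and 100 ng, holding total DNA constant with neutral plasmid and retaining the parallel immunoblots. If the mutant responds more strongly at comparable protein levels, the student should pursue these pathways. If the curves coincide where they are still rising, that would be reasonably strong evidence against increased activation in these cells, and grounds to turn to mineralization.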